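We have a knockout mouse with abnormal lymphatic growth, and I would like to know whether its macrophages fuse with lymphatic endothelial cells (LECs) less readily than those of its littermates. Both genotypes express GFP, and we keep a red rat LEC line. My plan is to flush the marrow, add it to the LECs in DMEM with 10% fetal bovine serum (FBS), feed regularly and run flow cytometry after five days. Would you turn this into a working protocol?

The most important change is to remove serum after attachment. In 10% FBS, both genotypes will probably sit near background, hiding any defect. Without serum, differentiated marrow cells can give a signal of roughly one in ten labeled LECs.

1. Differentiate the marrow first, since fresh cells fuse poorly. Give three days of CSF-1, followed by three days of CSF-1 plus IL-4 or IL-10, each at 10 ng/mL.
2. Make the assay medium by dissolving low-endotoxin, fatty-acid-free bovine serum albumin at 1% in low-glucose DMEM. Leave out serum and endothelial growth factors.
3. Plate each genotype 1:1 with LECs in 10% FBS, at matched densities that put the cells in contact, and let them settle overnight.
4. Wash three times with DPBS lacking calcium and magnesium, and add the assay medium. This is day zero. Maintain extra co-cultures of each genotype in 10% FBS as negative controls.
5. Harvest parallel wells daily through day five. There is no established feeding schedule, so if the medium turns acidic, replace part of it with assay medium across all serum-free wells.
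6. Select live singlets and compute 100 × cells with both labels / all red cells. Measure background with monocultures combined just before analysis.
7. Follow survival in starved monocultures of the LECs and both macrophage types. A knockout that dies sooner could appear to fuse less.
8. Image the double-positive cells. Hybrids should have several intact nuclei, or at least two, and both colors across the cytoplasm. Macrophages that swallow dying LECs will otherwise inflate your estimate.

Support for this approach is limited to mouse myeloid cells with one rat LEC line, so first try your wild-type cells with and without serum. Once those conditions separate clearly, compare the genotypes using several mice of each. Any difference will concern their ability to fuse under stress, and its relevance in the animal will need separate work.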